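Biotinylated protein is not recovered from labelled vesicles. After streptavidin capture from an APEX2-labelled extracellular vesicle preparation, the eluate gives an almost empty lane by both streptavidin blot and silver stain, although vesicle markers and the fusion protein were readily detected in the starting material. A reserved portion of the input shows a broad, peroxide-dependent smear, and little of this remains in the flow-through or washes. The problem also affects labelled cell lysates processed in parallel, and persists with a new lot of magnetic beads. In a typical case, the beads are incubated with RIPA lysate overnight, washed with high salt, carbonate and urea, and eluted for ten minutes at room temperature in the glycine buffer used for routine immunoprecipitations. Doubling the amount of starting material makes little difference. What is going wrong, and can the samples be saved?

Your protein is almost certainly still on the beads, so the samples can be saved if you kept them. The smear disappears from the flow-through and is absent from the washes, which indicates successful capture. Glycine at room temperature releases antibody-bound proteins but barely disturbs biotin and streptavidin, which is why new beads and more input made no difference.

Try the following on the cell lysate beads first, then on the vesicle beads.

1. Rinse the beads twice in PBS or 50 mM Tris, pH 7.5, to remove the acid. Set some aside if you want mass spectrometry.
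2. Add 30 to 50 µl of 2x or 3x Laemmli buffer containing 2 mM biotin and 20 mM DTT, and heat at 95 °C for 10 minutes. Heat and SDS loosen the interaction, while free biotin prevents rebinding.
3. Vortex, place on the magnet and collect the supernatant promptly. Repeat once, keeping the eluates separate.
4. Blot equivalent fractions of input, flow-through, glycine eluate and both hot eluates, alongside a no-peroxide control. A smear in the hot eluate confirms the diagnosis.

Expect a streptavidin band near 13 to 15 kDa on the silver stain, and endogenous biotinylated proteins around 75 and 130 kDa, particularly from cells. Boiled, unused beads will show which bands come from the reagent.

If recovery remains poor, or identification is the goal, digest on the beads. Wash out all detergent with 2 M urea in 50 mM Tris, pH 8, reduce and alkylate, and incubate overnight with about 0.5 µg trypsin. The biotinylated peptides mostly stay behind, but the others identify the proteins.

Beads kept wet in the fridge for a few days, or frozen, are worth processing, and even dried ones merit a boil. If they were discarded, the captured protein went with them. In that case, repeat the capture from your reserved input, and keep the beads until you have seen the blot.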